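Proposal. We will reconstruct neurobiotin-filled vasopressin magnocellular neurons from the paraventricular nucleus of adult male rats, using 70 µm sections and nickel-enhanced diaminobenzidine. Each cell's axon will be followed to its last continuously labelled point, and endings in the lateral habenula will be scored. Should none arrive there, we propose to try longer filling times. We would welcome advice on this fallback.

Review. The design contains two stopping rules, one at the first qualifying fiber and another at the first break in signal. Rules like these cap what an observer can find, so repeating the work with better material may simply reproduce the negative result.

Both matter in these neurons. They can have two to four axon-like processes arising from the soma or proximal dendrites, and each must be followed with all its branches, since the habenula can be reached by a collateral of the pituitary-bound axon. Label can also vanish at myelinated tracts and reappear farther on. Since the stria medullaris is a major route into the habenula, you could score a projecting cell as negative even after choosing the right fiber.

I would make the first fallback a fuller reading of the existing slides. Catalogue all origins at 100×, including those in adjacent sections, and classify each process from its entire trajectory. Screen alternate sections outward, then fill in the intervening ones, allowing for a rostrocaudal spread that can exceed 1.4 mm. When a fiber fades at the stria medullaris, continue along the tract and into the habenula, distinguishing filled tubes from dots of endogenous biotin. Show the gap and describe the link as inferred. Report independent axons, collaterals and ambiguous beaded processes separately, all as minimum counts.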